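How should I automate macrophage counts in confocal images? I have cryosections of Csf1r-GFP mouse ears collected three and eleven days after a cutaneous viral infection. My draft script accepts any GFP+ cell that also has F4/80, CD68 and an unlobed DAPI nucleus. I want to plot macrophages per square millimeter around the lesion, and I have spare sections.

Your script needs additional staining to work from. Ly6G+ cells of probably non-monocyte origin can pass all four of its filters in infected skin. Because they can gather after the monocytes, your day-eleven count is especially vulnerable, and an apparent rise in macrophages could be largely theirs.

Stain the spare sections for CD11b, Ly6C and Ly6G, using 1A8 because Gr-1 antibody cannot separate the last two. Have the script classify Ly6G first, then score the other channels. Inspect z-stacks so that touching cells are not merged. Plot Ly6C+Ly6G+ cells under that name, and regard the CD11b+Ly6G− density as a maximum for monocytes/macrophages, since other myeloid cells contribute.

If possible, confirm the proportions by flow cytometry of matched ears and image a separate set of CX3CR1-GFP mice. Lack of that reporter in the Ly6G+ cells would support a non-monocyte origin.

How widely this phenotype occurs is uncertain. If your sections show hardly any Ly6G at either time, it is not distorting your counts.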